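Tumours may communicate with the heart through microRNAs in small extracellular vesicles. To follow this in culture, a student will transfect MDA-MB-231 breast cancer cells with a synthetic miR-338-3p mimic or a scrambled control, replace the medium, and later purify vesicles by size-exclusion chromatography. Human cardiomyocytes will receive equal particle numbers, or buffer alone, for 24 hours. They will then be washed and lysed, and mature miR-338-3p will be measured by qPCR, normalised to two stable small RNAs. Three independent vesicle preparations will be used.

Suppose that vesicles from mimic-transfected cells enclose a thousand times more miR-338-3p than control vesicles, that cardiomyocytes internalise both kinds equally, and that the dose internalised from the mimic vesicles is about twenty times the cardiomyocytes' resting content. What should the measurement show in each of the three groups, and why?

If this result misled me despite clean controls, where would I look? My first thought is that qPCR cannot tell delivered microRNA from microRNA that the cardiomyocytes made in response to vesicles. However, control vesicles are internalised equally and would reveal any general induction. I would need a mimic-specific response producing many times the resting content within a day, which is unlikely and unnecessary when the delivered dose already explains the rise. Measuring the primary transcript would check it.

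I also wonder about leftover transfection complexes, which can co-elute with vesicles and stick to cells, unseen by the scrambled control. That matters in practice, but here the stated dose is enclosed in vesicles and internalised, so carryover could only add to a real transfer signal.

With buffer set to 1, I expect control vesicles to give about 1.02, indistinguishable from buffer, because they deliver only a thousandth of twenty resting equivalents. Mimic vesicles should give roughly 21, the resting content plus twenty delivered, or somewhat less if cargo is degraded during the 24 hours. That is about 4.4 cycles earlier after normalisation. I would read this as transfer, although whole-cell lysis cannot show whether the microRNA has escaped endosomes and become active.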